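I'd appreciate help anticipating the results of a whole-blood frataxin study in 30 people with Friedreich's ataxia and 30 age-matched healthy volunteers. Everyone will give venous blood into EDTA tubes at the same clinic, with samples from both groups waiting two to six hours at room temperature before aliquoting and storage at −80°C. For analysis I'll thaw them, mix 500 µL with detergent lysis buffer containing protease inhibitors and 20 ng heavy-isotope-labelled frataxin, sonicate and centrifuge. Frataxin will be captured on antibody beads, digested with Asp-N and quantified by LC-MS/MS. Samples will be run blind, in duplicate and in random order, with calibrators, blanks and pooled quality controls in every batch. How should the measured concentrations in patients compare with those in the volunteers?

A frataxin molecule in freshly drawn blood is inside a cell. The mature form sits in the mitochondria of platelets and leukocytes, while red cells carry an extramitochondrial form, isoform E. In Friedreich's ataxia, the GAA expansion reduces transcription, so these cells generally arrive in the tube with less of the protein.

During two to six hours in EDTA, the cells cool, continue consuming glucose and remain largely intact. Frataxin stays compactly folded and separated from plasma proteases. Any loss at this stage would escape correction by the internal standard, but its normal turnover is on the scale of days, and slower at room temperature. Erasing a severalfold difference would require most of the volunteers' frataxin to disappear while the patients' was spared. With both groups waiting alike, any small loss should leave their ratio nearly unchanged.

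Freezing and thawing rupture the cells, making this the molecule's most exposed period. However, it soon meets protease inhibitors, with EDTA already restraining metalloproteases. From then on, the heavy standard accompanies it through capture, digestion and measurement. It need not remain functional, only retain its capture epitope and measured peptides. Differences in blood counts will add scatter because the protein is cellular, but ordinary variation is too small to conceal the deficiency.

Patients should therefore have clearly lower concentrations, roughly 20 to 40% of the volunteers' mean, with little overlap. Both mature frataxin and isoform E should be reduced if measured separately. The lowest values should tend to occur in people whose shorter GAA allele is longest, while late-onset patients with small expansions may approach the healthy range. The planned handling is adequate for this comparison.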